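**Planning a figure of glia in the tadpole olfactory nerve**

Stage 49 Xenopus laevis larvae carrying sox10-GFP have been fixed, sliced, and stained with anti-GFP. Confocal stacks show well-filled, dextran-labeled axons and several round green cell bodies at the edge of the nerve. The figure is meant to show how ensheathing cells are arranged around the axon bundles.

**Problem:** Even with enhancement, this reporter shows only sparse, mostly superficial cells of unknown identity and misses the sheath.

**Remedy:** Stain slices for vimentin (1:250, two nights at 4°C) and counterstain the nuclei. Expect roughly 300 fusiform putative ensheathing cells throughout each nerve. Reslice the stacks to confirm that their processes surround labeled axons. Caption the round cells only as "sox10-GFP-positive cells."

**Check:** This pattern is known from one line, and findings differ between laboratories, so compare both labels in a few of your own larvae first.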